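A well that still glows seems to say that no antibiotic was made. But in screens using luminous test bacteria embedded in agar, the cells over a true producer may be dead while those at the edge shine on, probably because the antibiotic never diffuses that far.

Similarly, a short peptide list from acid-treated Staphylococcus aureus seems to indicate a sample with few kinds of protein. Breaking the same cells with beads reveals many more peptides, possibly because acid opens their walls incompletely. Both apparent shortages may be failures to get through something.

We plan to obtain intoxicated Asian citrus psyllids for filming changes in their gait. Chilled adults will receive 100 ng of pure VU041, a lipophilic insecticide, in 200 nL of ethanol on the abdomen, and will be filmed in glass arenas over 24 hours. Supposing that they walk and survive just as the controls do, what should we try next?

Once again, a layer lies between agent and target, and slow transit would resemble a lack of effect.

| Agent | Suspected obstacle | Mistaken reading |
|---|---|---|
| Antibiotic | Agar | No producer |
| Acid | Cell wall | Few proteins |
| VU041 | Waxy cuticle | Too small a dose |

Tripling the dose would spend compound and insects for little gain, since VU041 in plain ethanol is essentially inactive even then. Nor can we remove or shatter this obstacle and still film normal walking.

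The first change should be a trace of nonionic surfactant, which makes the already dissolved compound effective by contact, probably by improving spreading and uptake. Include 0.01% Tween-80 in the ethanol for all doses and controls. Because a few tens of nanograms then kill about half the insects, pilot downward through 33, 11 and 3.7 ng to find a dose suitable for filming.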